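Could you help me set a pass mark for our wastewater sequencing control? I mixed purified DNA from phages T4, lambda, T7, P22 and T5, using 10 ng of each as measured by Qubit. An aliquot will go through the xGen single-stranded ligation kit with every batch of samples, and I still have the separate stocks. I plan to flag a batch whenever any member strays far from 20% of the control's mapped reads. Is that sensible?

A 20% target would make you reject good batches, because your control probably holds about 30 ng of T4. Its cytosines are hydroxymethylated and glucosylated, and Qubit appears to under-read such DNA about threefold. Single-stranded ligation recovers it fairly well, so expect roughly two to three and a half times its nominal share. Severe loss would be the worry with multiple displacement amplification.

First, make sure the stocks are free of RNA and free nucleotides, which inflate absorbance. Measure each by absorbance and Qubit. Divide each absorbance-to-Qubit ratio by the typical ratio of the four ordinary stocks to obtain a factor k.

Next, set each target to k × m divided by the sum of k × m, where m is the Qubit mass. With k = 3 for T4 and 1 elsewhere, T4 gets 30/70, or 43%, and the others get about 14% each.

Leave generous margins until you have run your own replicates, since the factor rests on limited evidence and some library penalty may lower T4's share. Pool your next control by absorbance and drop the correction.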